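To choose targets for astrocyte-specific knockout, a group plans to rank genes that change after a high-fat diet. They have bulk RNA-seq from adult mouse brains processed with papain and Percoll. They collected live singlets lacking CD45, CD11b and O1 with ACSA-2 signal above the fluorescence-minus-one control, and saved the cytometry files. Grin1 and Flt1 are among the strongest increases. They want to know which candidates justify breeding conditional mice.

A useful target must change within astrocytes, so first derive what else could move its measured expression.

The collection gate spans ACSA-2-high astrocytes and intermediate events that carry neuronal and endothelial RNA. The exclusion antibodies target neither source. Neuronal death offers no guarantee, since RNA-bearing fragments without nuclei can register as live singlets, although the actual carrier is uncertain.

Let f be intermediate events divided by all collected events, and let r be the transcript yield of an intermediate event relative to a high event. The intermediate share of transcripts is:

w = fr / (fr + 1 − f).

If a gene has abundance A in high events and B in intermediate events, its expected abundance in linear transcripts per million (TPM) is:

Observed = A + w(B − A).

Whenever B exceeds A, increasing f raises the measurement without any change in astrocytes. Neuronal Grin1 and endothelial Flt1 could therefore rise together for the same technical reason. This leads to the following procedure.

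1. Reopen each cytometry file and draw high and intermediate gates, using their distinct forward and side scatter profiles to place the division.
2. Calculate f for every mouse.
3. Examine log2 TPM for Snap25, Syt1 and Tubb3, and for Pecam1 and Tie1, alongside Aldh1l1 and Aqp4.
4. Plot f against diet, these markers and each candidate. Put neuronal and vascular candidates on hold if f tracks diet or contamination.
5. Pilot high-only, combined and unsorted samples by qPCR, tightening the high gate until both contaminant panels are strongly depleted.
6. Retest candidates in fresh high-only sorts, gated alike for both diets, and advance those whose changes persist.

Because r and B are unknown, f is neither an RNA contamination percentage nor a ready correction. Support for the gate is limited, so also check that diet does not dim real astrocytes, and confirm finalists in tissue sections before breeding.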